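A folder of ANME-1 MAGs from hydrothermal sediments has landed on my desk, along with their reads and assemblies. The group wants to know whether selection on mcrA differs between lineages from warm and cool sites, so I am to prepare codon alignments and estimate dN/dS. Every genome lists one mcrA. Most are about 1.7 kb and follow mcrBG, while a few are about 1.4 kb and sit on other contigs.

Most people would start by aligning the one annotated gene per genome and trimming the gaps. That assumes the genes are orthologs. Some ANME-1 have a second, truncated mcrA, which can be the only one annotated when assembly breaks inside the operon copy. I could mistake a difference between duplicates for an effect of temperature. A tree won't reliably sort them, since short copies can cluster with their full-length partners.

For each genome with a short gene, my plan is as follows.

First, I'll record the distances from all mcr genes to their contig ends. A short gene with DNA on both sides wasn't cut off by a boundary.

Second, I'll look around it for flanking XerC/XerD-type tyrosine integrases and any accompanying COG4090 genes.

Third comes the search I cannot skip. I'll cut out the raw sequence from mcrG to the contig end and compare its six translations with full-length ANME-1 McrA. Tiny remnants need nucleotide alignment. Uncalled fragments won't be in the protein files.

Fourth, I'll map any remnant and the short gene onto a complete reference. Complementary pieces, allowing for assembler overlap, fit one gene. Repeated positions with different neighbors indicate two loci.

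Fifth, I'll examine junction-spanning reads and the assembly graph, and check that both contigs have similar depth and belong to ANME-1.

Where integrases and a remnant both turn up, I'll record a probable interrupted mcrBGA plus a truncated copy, and exclude the short gene from the ortholog alignment. Where the short gene runs off its contig and complements the remnant, I'll try reassembling it as one gene. Where there is too little DNA after mcrG, copy number stays unresolved, however complete the MAG looks, and that genome stays out of the main test.

Support for this arrangement is limited to MAGs. Long reads or sequenced PCR products could confirm it and supply the missing orthologs.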